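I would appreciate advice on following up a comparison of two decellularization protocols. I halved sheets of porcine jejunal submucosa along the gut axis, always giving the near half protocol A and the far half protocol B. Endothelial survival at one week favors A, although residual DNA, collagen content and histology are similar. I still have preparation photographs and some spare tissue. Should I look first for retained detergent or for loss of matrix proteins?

The near half always received A, which means protocol and side coincide. This tissue has neighboring smooth and wrinkled regions that an axial cut can separate. They can look equivalent in all three of your assays, yet smooth tissue can hold an advantage of around 40 percentage points in one-week endothelial survival. That can outweigh a detergent effect, so your data do not yet favor either protocol.

Put the chemistry on hold and see which texture each half had in your photographs and spare tissue. Then prepare fresh sheets, identifying the regions by appearance, since the mesenteric border is not an established guide. Separate them at their boundary and randomize pieces of both to A and B in every animal.

After at least seven days of culture, compute A minus B per animal and region. Give each region a mean and confidence interval across animals, and pool only if the differences agree. Do not simply subtract 40 points from your old result. That estimate rests on little evidence, so measure your own gap between identically treated regions.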